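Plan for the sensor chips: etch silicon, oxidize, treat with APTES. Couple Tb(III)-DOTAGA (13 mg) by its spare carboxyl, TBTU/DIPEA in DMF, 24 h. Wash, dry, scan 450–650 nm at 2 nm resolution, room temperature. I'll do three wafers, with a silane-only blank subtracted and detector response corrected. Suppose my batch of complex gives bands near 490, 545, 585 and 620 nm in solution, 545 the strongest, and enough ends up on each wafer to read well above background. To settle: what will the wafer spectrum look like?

I start from where the light comes from. These four bands are transitions from terbium's ⁵D₄ level to ⁷F₆, ⁷F₅, ⁷F₄ and ⁷F₃. The 4f electrons are shielded by the filled 5s and 5p shells, so the surroundings have little influence on the energies.

Could tethering still change the coordination enough to alter the pattern? The coupling uses the spare carboxyl, leaving the four ring nitrogens and four coordinating carboxylates around the metal. That cage is very inert, and TBTU/DIPEA in DMF should not strip it. Drying, or contact with a silanol, might replace the bound water and change the brightness, lifetime and fine splitting. Band ratios could move modestly too. But shifting a band by even 10 nm would take roughly 300 cm⁻¹, far more than I'd expect from such a small change, and the 545 nm transition stays dominant in nearly all ordinary terbium environments.

I also wonder about the substrate. Silicon can quench nearby emitters, and interference in the oxide can favour some wavelengths. Quenching would dim all four bands together, because they share an emitting level, and the signal is stipulated to be well above background. A thin oxide should tilt the intensities only gently across this range. Any broad glow from the silane layer should largely disappear with the blank subtraction.

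So I expect each wafer to show essentially the solution spectrum, with narrow bands near 490, 545, 585 and 620 nm, within a nanometre or two. The 545 nm band should be strongest, 490 nm probably next, and the two longer-wavelength bands weaker. Small differences in shoulders or relative heights would not surprise me.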